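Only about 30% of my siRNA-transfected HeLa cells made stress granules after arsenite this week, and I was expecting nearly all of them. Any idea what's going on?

My first suspect is a weak arsenite treatment or the state of the cells, unless your controls responded normally. Healthy HeLa cells should be over 90% positive after 0.5 mM sodium arsenite for 30 to 60 minutes. The quickest way to narrow it down is to compare untransfected, non-targeting siRNA and target siRNA cells treated together.

If all three are low, check the arsenite and handling. Old stocks can oxidise, and around 0.1 mM the response is often partial. Make a fresh stock, confirm that it is arsenite rather than arsenate, and premix it into warm medium. Use cells at 50 to 70% confluence and fix straight away in 4% PFA, since granules begin to dissolve after washout. Make sure there is no cycloheximide or emetine present, as both block assembly.

If only the untransfected cells respond well, the transfection is probably responsible. Use less lipid and about 10 nM siRNA, change the medium the next day, and stress at 48 to 72 hours. Replating the day before helps even out the density.

If only the target siRNA is low, you may have a real phenotype, particularly if you are depleting something like G3BP1 with G3BP2, UBAP2L or HRI. Losing a splicing factor such as SF3B1 can also suppress granules, probably by depleting the cytoplasmic mRNA they assemble on, so check with oligo(dT) FISH if your target helps make or export mRNA. The 30% that respond could simply be the cells that escaped knockdown, so co-stain for the target and see whether they still express it. Confirm with a second independent siRNA and ideally a rescue. If your target is also your granule marker, score with eIF3b or TIA1 instead, because the granules may be there unseen.

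For the repeat, run those three groups with no stress and with fresh arsenite for 30 and 60 minutes, which separates delayed assembly from a block. Count at least 100 cells per condition and blot a parallel well for phospho-eIF2α. Weak induction indicates a problem with the stress or its sensing, while normal induction points to assembly. If even untransfected cells still fail, test for mycoplasma and thaw a new vial.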